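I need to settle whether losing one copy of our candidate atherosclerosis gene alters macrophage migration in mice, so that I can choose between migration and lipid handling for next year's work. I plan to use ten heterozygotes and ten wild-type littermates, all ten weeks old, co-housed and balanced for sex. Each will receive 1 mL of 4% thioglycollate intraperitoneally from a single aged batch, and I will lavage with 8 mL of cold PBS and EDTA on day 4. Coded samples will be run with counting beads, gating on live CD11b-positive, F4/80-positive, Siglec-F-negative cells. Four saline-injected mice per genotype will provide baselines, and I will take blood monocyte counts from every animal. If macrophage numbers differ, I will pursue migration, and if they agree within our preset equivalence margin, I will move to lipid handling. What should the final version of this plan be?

The comparison itself looks sound. Littermates, co-housing, one thioglycollate batch and coded samples remove the obvious biases, and the Siglec-F gate keeps eosinophils out of my count. Blood counts should expose a large difference in monocyte supply, while the saline animals will show any difference in resident macrophages.

My difficulty is what happens to a monocyte between leaving the blood and reaching my tube. By day 4 it may have matured, divided, died, left through the lymphatics or stuck to the omentum and peritoneal wall, where cold EDTA will recover it only partly. My count is the balance of all those fates. Heterozygous cells that migrate normally but survive poorly after engulfing debris would give a low count, sending me to migration when the defect might actually involve lipid handling. Equally, slower entry could catch up by day 4 or be offset by slower exit, giving equivalent numbers despite a real migration defect. I do not know that either will happen, but losing one copy probably has a modest effect that could easily be hidden. More mice would only measure the same ambiguous total more precisely.

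Looking earlier would get closer to entry, since newly arrived monocytes have had little time to divide or leave. It would still say little about how mature macrophages move, which is what I asked.

I will therefore move the main harvest to 18 hours, keeping the group sizes and controls and counting CD11b-positive, Ly6C-high, Ly6G-negative, Siglec-F-negative monocytes against blood levels. I will also grow marrow macrophages from those same mice and compare equal viable numbers in a short transwell assay toward C5a, counting cells on the membrane underside as well as below it. A clear difference in either assay will justify pursuing migration. If both fall within preset equivalence margins I will move to lipid handling, and I will treat anything between as unresolved.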